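A biochemist weighing out arginine-rich calf thymus histone would naturally assume that it is histone H3, as tradition says. But related histones purify together, and H3 can be a minor ingredient. The balance weighs them all, so the H3 dose is exaggerated.

Someone probing bacterial DNA with the S9.6 antibody makes a similar assumption, that the signal means DNA:RNA hybrids. Double-stranded RNA binds too, and can vary between strains. In each case, the whole of a mixed quantity is booked to one of its parts.

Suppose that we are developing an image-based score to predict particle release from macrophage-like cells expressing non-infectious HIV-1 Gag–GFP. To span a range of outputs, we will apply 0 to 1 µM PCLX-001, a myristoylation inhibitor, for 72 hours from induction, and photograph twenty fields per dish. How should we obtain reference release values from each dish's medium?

The tempting reference, p24 ELISA, is another measurement that cannot tell its contributors apart.

| | Histone | Antibody blot | Gag release |
|---|---|---|---|
| Total | Powder mass | Spot intensity | Supernatant p24 |
| Wanted | H3 | Hybrids | Particles |
| Also counted | Other histones | Double-stranded RNA | Soluble Gag |

We should predict the worst overestimate where particles are scarcest, at the top dose. A sound imaging score could then be rejected, or calibrated backwards.

The reversal is a particular fact about this line. At 1 µM, supernatant p24 reaches roughly three times the vehicle level although particle release is undetectable, probably because Gag that fails to assemble leaves as soluble protein. Since the unwanted material is itself Gag, confirming its identity won't help, and it must be physically separated.

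Check viability at each dose, and clear the medium at 3,000 g for 10 minutes. Pellet through 20% sucrose at about 120,000 g for one hour at 4°C, and blot the same proportion of every pellet. Calibrate the images against pelleted Gag, expressed as treated divided by matched vehicle.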